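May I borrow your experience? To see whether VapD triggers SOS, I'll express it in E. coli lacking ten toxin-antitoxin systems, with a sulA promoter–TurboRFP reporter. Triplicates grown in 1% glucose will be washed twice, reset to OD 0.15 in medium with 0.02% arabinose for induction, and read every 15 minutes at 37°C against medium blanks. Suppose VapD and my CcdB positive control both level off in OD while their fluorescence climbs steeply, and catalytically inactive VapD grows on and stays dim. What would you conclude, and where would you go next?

I'd conclude that VapD arrests growth and induces the SOS response in E. coli, and that both effects depend on its catalytic activity.

I did wonder whether any overproduced, growth-arresting protein would light up the reporter. For that, general stress would have to activate the sulA promoter, but this promoter is tightly repressed by LexA and opens when RecA filaments on single-stranded DNA promote LexA cleavage. Simply stopping growth doesn't normally do that strongly. The inactive VapD also shares the washing, arabinose and expression burden, and it stays dim.

Arrested cells do stop diluting TurboRFP, so basal expression could lift fluorescence per OD somewhat. That would give a gentle drift, though, and wouldn't explain a stalled culture becoming much brighter than a growing one with many more cells carrying the same reporter. Your signal climbs steeply, as it does with CcdB, which poisons gyrase and causes real DNA breaks. The deletion background also makes indirect activation of those ten host toxins a non-issue. I'm comfortable reading this as SOS.

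What remains open is how VapD gets there. Its relationship to Cas2 nucleases makes DNA cleavage an attractive explanation, but stalled replication also induces SOS, so the next experiments should address mechanism. I'd image DAPI-stained cells over the induction time course, looking for filamentation and changes in the nucleoids, and look for DNA breaks by TUNEL or pulsed-field electrophoresis, keeping the same controls. A recA deletion or non-cleavable LexA strain would round out the genetics, and I'd expect either to abolish the rise in fluorescence.

Then I'd compare purified wild-type and inactive VapD on supercoiled and linear DNA. Cleavage by the wild type alone, together with breaks in cells, would make a good case that it triggers SOS by cutting DNA directly.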